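Dear colleague,

When a sample has optical properties of its own, their changes are easily blamed on the thing you meant to measure. Neuroscientists using the voltage indicator Archon1 in brain slices under a lamp see the light dwindle, although it is known for stability under lasers. The culprit is possibly the tissue's natural fluorescence, which fades within the same average. The general point is that a faint target can be at the mercy of its surroundings, which brings me to your project.

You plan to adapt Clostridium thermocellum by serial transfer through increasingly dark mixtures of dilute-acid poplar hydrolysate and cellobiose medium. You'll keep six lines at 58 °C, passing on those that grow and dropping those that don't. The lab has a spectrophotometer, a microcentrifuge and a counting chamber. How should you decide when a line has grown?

Optical density is the obvious choice, but your sparse cells would be the faint indicator, and the dark liquor the tissue around it. Any fading would be deducted from their growth, and you might drop a line that was beginning to cope. The neuroscientists can estimate their background from unlabelled slices. You need the culture's own liquid, because here the cells cause the change.

Wild-type and tolerant C. thermocellum can both lighten poplar hydrolysate enough to read negative against an incubated sterile blank. So sample each line just after transfer and daily thereafter. Read it against water, spin it, promptly read the supernatant at the same dilution, and subtract. Treat a rise beyond measurement noise as growth. Before abandoning a flat line, use the counting chamber, and allow for lags of roughly 200 hours.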